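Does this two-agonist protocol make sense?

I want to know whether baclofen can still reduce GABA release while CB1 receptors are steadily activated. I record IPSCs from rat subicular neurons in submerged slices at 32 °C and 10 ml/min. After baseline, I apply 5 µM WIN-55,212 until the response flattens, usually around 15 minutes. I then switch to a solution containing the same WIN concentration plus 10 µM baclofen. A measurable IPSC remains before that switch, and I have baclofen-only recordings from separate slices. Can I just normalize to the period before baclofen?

Best answer: Yes, the WIN plateau is the right reference.

A long WIN application is a problem when it is meant only to identify an input, and the next drug is supposed to act on a recovered synapse. WIN lingers in tissue, so that job is better served by a pulse of about 2 minutes at 1 µM, followed by rapid washing and a check for recovery. Your second solution contains WIN because continuing CB1 activation is the condition you are studying. Nothing needs to wash out, and shortening the exposure would leave you with a drifting reference.

Average the last few minutes in WIN alone, making sure that they are flat. Add baclofen for 5 minutes and average minutes 3-5. The additional fractional inhibition is 1 − (mean in both drugs)/(mean in WIN). Then replace baclofen with 5 µM CGP55845, still in WIN, and check that the response returns to the plateau.

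When comparing with your baclofen-only slices, remember that the current surviving WIN may come disproportionately from CB1-negative fibres if you are stimulating several axons.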